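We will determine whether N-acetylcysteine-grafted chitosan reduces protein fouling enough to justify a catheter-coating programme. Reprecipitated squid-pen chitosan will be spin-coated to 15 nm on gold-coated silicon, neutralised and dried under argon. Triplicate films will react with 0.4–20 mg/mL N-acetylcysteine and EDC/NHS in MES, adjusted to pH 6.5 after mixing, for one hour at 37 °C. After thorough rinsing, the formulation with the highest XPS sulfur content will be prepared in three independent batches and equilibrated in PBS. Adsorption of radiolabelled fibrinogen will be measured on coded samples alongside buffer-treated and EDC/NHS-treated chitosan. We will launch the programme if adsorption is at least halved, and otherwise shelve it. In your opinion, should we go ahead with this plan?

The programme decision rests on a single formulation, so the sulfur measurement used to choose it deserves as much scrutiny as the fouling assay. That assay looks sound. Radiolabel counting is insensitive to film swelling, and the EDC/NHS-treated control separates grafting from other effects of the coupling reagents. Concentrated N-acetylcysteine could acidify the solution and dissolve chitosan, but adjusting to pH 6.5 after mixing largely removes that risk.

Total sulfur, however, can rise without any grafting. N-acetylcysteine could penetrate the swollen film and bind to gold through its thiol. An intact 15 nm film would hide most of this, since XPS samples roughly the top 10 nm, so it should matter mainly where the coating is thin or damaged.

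Could the reaction itself cause that damage? Spin-coated chitosan is only adsorbed, whereas a thiol bonds strongly to gold. At 20 mg/mL, roughly 120 mM, N-acetylcysteine has an hour to compete for the interface and could lift the polymer off. Sulfur would then rise as the coating was lost, so the programme might be judged on the most damaged sample. Subtracting gold-bound sulfur would not help, since the film would still be missing.

The plan should go ahead only with a different selection rule. First, reject any concentration that leaves films thinner than the buffer-treated control by ellipsometry, or shows increased Au 4f signal or gold thiolate near 162 eV. Then, among intact films, choose the lowest concentration at which thiol and disulfide sulfur near 164 eV levels off.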